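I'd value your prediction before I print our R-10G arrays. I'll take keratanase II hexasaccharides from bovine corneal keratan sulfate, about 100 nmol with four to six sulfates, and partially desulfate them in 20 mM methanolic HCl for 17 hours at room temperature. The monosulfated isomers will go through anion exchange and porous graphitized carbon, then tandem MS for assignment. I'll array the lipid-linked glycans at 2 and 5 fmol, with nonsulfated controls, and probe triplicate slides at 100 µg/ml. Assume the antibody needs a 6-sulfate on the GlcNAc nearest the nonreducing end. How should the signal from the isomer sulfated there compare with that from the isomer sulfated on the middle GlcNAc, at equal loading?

Both isomers have the same three Gal-GlcNAc units and one sulfate, so charge and size are matched. Lipid coupling modifies the reducing-end GlcNAc, leaving both positions you care about intact. On your assumption, only one isomer carries the epitope.

Since they come from one desulfation mixture, could carryover or a wrong assignment mislead us? Anion exchange should remove the more highly sulfated species, and graphitized carbon is good at resolving positional isomers. The two sites lie a whole disaccharide apart, so glycosidic fragments in tandem MS should distinguish them clearly. Even 5% carryover would put just 0.25 fmol of active glycan in a 5 fmol spot, an eighth of your lower positive loading. That might add a faint signal, but making the two look alike would take gross mixing, which your chromatography and spectra would reveal.

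I expect the isomer sulfated on the GlcNAc nearest the nonreducing end to bind clearly, more strongly at 5 than at 2 fmol, while the middle isomer stays at or near the nonsulfated background.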